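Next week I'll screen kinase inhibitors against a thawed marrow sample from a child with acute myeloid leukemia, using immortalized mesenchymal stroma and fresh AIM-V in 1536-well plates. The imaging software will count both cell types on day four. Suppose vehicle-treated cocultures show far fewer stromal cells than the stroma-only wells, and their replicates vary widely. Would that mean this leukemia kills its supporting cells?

I couldn't conclude that from counts. Added leukemia cells can detach the layer, giving low stromal counts and scattered replicates while stroma-only wells stay intact. I'll look for holes and clumps in the cocultures themselves. Strong detachment would make me distrust both counts and potencies.

I'd then repeat, alongside fresh medium, with the thawed cells suspended in centrifuged AIM-V conditioned on separate stroma for three days, adding 2 µL to each well's 4 µL. That markedly reduces detachment without abolishing it, so I'll inspect again and interpret the wells that hold.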